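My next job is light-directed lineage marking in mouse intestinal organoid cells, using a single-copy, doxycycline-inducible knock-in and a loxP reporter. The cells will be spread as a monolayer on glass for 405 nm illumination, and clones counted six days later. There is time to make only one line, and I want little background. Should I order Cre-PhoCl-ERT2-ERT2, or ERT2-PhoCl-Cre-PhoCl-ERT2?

Violet light penetrates tissue poorly, but that needn't trouble me with a single layer of cells on glass.

Both designs have two anchors, so the real difference is whether they come off in one step or two. Putting a second inefficient step in the way of activation takes a fraction of a fraction. A switch can become very quiet in the dark and also nearly impossible to turn on.

The flanked protein needs both of its PhoCl sites to separate. In stable, inducible HEK293T cells it can photoconvert without recombining, perhaps for this reason, although the absence of Cre's first 16 residues clouds the explanation. For organoids I have only a suspicion, which would take a side-by-side reporter test to settle. If it holds, I'd spend my one knock-in on a line that marks no clones. The tandem design does work as a single copy in organoids, with low background, though the evidence is limited.

I'll order the tandem version, checking that Cre is full length with its N-terminus free, and that about seven glycine-serine residues join the ERT2 domains. One cleavage will detach the pair. I'll control leak through expression, titrating a 24-hour doxycycline pulse from around 50 nM and washing it out. Then I'll promptly try three 30-second exposures at 0.5 mW/mm², four hours apart. The day-six counts in illuminated and doxycycline-only cultures will tell me which dose gives enough clones with the least background.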